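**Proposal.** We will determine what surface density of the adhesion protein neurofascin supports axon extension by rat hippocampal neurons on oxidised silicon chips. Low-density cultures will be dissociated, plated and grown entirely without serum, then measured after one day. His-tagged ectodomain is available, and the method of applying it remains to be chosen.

**Review.** Serum proteins would ordinarily concern me, but you use none.

However, the material under test can manufacture an equivalent of your treatment. That raises the baseline and shrinks the apparent benefit. Solute binding proteins, for instance, can seem unresponsive to their true ligand, probably because they come out of the host already loaded.

Glass can hide an adhesion molecule's effect on chick axons, apparently by collecting proteins the cells release. Your oxide might do likewise, making neurofascin seem useless. Evidence from different labs conflicts, so please test bare chips.

I recommend passivating the oxide with polyethylene glycol (PEG) around gold dots spaced 30 to 140 nm apart. Couple neurofascin to the dots through nickel-NTA and a membrane-proximal tag, fixing both density and orientation. Interpret the series only if PEG-only chips remain cell-free for the whole culture period.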